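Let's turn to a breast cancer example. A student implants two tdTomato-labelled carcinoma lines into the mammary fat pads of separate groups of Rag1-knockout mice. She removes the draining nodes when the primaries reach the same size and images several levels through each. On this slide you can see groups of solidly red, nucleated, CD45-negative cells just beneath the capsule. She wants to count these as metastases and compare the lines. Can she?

Yes, she can. Think about when a red, CD45-negative cell would mislead us. In an immunocompetent mouse, follicular dendritic cells retain tdTomato from the tumour, apparently bound up with antibody. They are CD45-negative too, so a node without metastasis can look positive. In that setting, we stain for CD21/35 and IgD and exclude the networks.

But her hosts lack Rag1. They have no mature B cells, they make no antibodies, and they do not develop normal follicles with mature follicular dendritic cell networks. That source of signal is missing, and staining to exclude it would add nothing to her comparison.

So she proceeds as planned. She codes the slides and counts intact, nucleated cells whose cytoplasm is filled with reporter. Macrophages still eat tumour debris in these animals, so she ignores red specks inside CD45-positive cells, as she always would. She calls each mouse using her preset cutoff. For percentage burden, she divides summed tumour area by summed node area and multiplies by a hundred. Her primaries are already matched, so she can compare the lines directly.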